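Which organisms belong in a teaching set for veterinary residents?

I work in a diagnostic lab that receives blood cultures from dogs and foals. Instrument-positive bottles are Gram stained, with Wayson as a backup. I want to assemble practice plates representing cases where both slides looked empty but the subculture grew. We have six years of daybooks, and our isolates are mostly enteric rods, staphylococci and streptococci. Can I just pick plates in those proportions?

Those proportions would be right only if every group were equally likely to escape both slides. Wayson is good at revealing faint Gram-negative rods, so your enterics may largely drop out, while something uncommon but often overlooked takes their place. In adult human blood cultures, yeasts can account for about half of the leftovers. I would not assume that figure for animals, but your daybooks can settle it.

Match the original smear readings to identifications, omitting controls and ignoring later rereads. For every group, count those found by Gram (G), those added by Wayson (W), and those found by neither (M). List Candida albicans separately from other yeasts. W/(W+M) tells you what the backup rescues, and M/(G+W+M) tells you how often the group escapes altogether.

Choose plates in proportion to M. For separate dog and foal sets, multiply each host's isolate frequencies by the escape rates and rescale to one, assuming the rates are similar in both hosts. With small counts, present the ranking as tentative.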